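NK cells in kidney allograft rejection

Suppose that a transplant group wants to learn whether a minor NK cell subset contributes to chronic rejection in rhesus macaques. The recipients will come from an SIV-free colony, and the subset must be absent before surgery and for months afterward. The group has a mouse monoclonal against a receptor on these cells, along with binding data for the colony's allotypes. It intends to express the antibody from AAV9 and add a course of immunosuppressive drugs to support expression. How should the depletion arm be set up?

The extra drugs would act on the very rejection response being measured, and they may be unnecessary. Anti-drug antibodies (ADA) often end the expression of vectored antibodies, but mouse variable domains do not make this inevitable. A simple mouse-rhesus chimera can deplete an NK subset for months without immunosuppressants. Grafting onto rhesus frameworks offers no guarantee either, as even rhesus-derived antibodies can elicit ADA.

That durability is known for one antibody in SIV-infected animals, and weakened immunity might account for it, so begin with a pilot in SIV-free macaques.

1. Join the unchanged mouse variable domains to rhesus constant regions, using IgG1 with M428L/N434S. Put a C9 rhodopsin tag on the heavy chain's C terminus, for serum ELISA and detection of coated cells.
2. Drive expression with a CMV enhancer/chicken β-actin promoter. Separate the chains with a furin site and P2A, and place three tandem miR-142 target sites in the 3′ untranslated region.
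3. Compare combinations of native and codon-optimized chains, and package the best expresser in AAV9.
4. Choose two or three AAV9-seronegative animals whose target allotypes all bind the antibody.
5. Inject 3 × 10^12 genome copies/kg in PBS, divided among six 0.5 mL sites, with two each in deltoid, quadriceps and biceps. Omit the extra drugs.
6. Follow serum antibody, ADA, target counts and tag staining through week 13. Include CD8 T cells, since those bearing the receptor can be lost too.

Judge the whole time course. ADA can rise modestly in the second month and then decline while depletion continues. If antibody collapses as ADA climbs, try another clone or grafting, which would spare the rejection endpoint, before immunosuppression. If neither antibody nor ADA appears, check the vector. If tag-positive cells persist, change the antibody. If antibody reaches a plateau and the subset stays absent, use the chimera in the transplant recipients without the added drugs.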